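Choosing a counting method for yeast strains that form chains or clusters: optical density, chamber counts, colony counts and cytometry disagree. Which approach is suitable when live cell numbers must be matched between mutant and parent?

Use chamber counts of individual cell bodies with a viability stain. Disperse both strains identically, add methylene blue or propidium iodide, and count at least 300 cells per sample in duplicate, with a fixed rule for buds. Calcofluor white helps reveal boundaries within chains. Match on live cells per ml, and record cells per cluster too.

The methods disagree because colony counts and cytometry score a whole cluster as one, while optical density includes dead cells and shifts with size and shape.

If clusters are too dense to count, digest an aliquot with chitinase for septal chains, or use EDTA for flocculation. For Candida albicans cht3 mutants, whose chaining depends on growth conditions, try harvesting both strains directly from nutrient-poor Winge agar at 30°C instead of YPD broth. Colony counts and cytometry with counting beads become good options once microscopy confirms singles. For routine work, calibrate optical density against chamber counts for each strain and growth condition.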